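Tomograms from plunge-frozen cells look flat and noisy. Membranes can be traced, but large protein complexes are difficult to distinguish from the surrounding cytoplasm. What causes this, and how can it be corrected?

The most likely cause is a sample that is too thick, since inelastic scattering buries protein contrast while membranes stay visible. Measure the thickness in a side view of the tomogram, then work down this list.

1. If it exceeds about 250 nm, mill to 120 to 180 nm or image thinner cell edges. Use a centered 10 to 20 eV energy filter slit.
2. Defocus or dose may be too low. Check the fitted defocus, and try 4 to 6 µm underfocus with 120 to 150 e/Å² total, collected dose-symmetrically about the lamella plane.
3. Processing may be hiding good data, as unfiltered weighted backprojection always looks noisy. Bin to about 10 Å per pixel and deconvolve, or denoise with cryoCARE. Redo the alignment if features smear into arcs.
4. The cytoplasm may be too dense. Cryoprotectants such as glycerol, DMSO and ethylene glycol reduce contrast between protein and solvent, while drying or hypertonic medium concentrates the cytosol. Reduce additives, blot at high humidity and plunge promptly. If you use a cryoprotectant, checking for ice won't reveal an excess, so step the concentration down and keep the lowest that reliably vitrifies, especially if the recipe was meant for larger specimens.

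The quickest test is to bin and deconvolve your thinnest tomogram. If ribosomes stand out, thickness or processing was the problem. If it stays flat despite good alignment and defocus, freeze healthy cells in plain medium alongside your usual preparation and compare vitreous areas at matched thickness and defocus. Use denoised volumes for viewing and picking only, and average from the original data.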